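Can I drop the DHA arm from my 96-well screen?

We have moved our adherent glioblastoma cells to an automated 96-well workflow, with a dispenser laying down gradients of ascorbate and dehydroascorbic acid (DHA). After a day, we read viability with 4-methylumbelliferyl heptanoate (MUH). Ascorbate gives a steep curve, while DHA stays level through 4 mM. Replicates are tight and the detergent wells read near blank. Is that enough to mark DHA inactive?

Best answer: The usual practice is to read MUH fluorescence as cell number, but that assumes constant esterase activity per cell. DHA can leave glioblastoma wells with roughly half the control biomass and nearly normal fluorescence. Your replicates, detergent wells and ascorbate curve cannot exclude this.

Keep the arm, and follow MUH with the protein stain sulforhodamine B (SRB) in the same wells:

1. Seed separate 24- and 48-hour plates within both assays' linear ranges, including wells for counting.
2. After reading MUH, wash twice with cold PBS and fix in 10% trichloroacetic acid for 30 minutes at 4 °C.
3. Rinse four times with water, dry, and stain for 20 minutes with 0.4% SRB in 1% acetic acid.
4. Rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base, and read A520 minus A620.
5. Report 100 × (treated − blank) / (untreated − blank) for both assays at each dose.

If SRB and counts fall, trust them over flat MUH. The evidence covers only a few lines in larger wells, so measure the gap in your format.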